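**Proteomics facility: advice on culture history**

Three days after a gene editor is delivered with polyethylenimine, a dish may hold a higher proportion of edited cells than it will a week later. The edits don't vanish. Their carriers probably suffered most from the reagent and were outgrown.

Similarly, dividing T cells that express an integrated HIV reporter probably lose ground to those keeping it silent, so late samples can understate integration in untreated cultures. Either way, unequal growth reshapes the sample before analysis.

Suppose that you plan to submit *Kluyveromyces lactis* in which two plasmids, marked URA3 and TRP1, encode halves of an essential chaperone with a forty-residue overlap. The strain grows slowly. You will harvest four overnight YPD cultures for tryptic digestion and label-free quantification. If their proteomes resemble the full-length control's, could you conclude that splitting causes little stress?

Not yet, since stressed cells will have been competing with any that found relief. Here the stress comes from the split, and the successful competitors would carry a reconstructed gene. Their proteins would dilute the stress signature.

In baker's yeast, full-length protein can reappear after one unselected night, probably by recombination, while continuous double selection can keep it undetectable. We only suspect the same in *K. lactis*, and digestion would obscure the evidence.

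Please don't rely on viability to maintain the split. Grow both strains without uracil and tryptophan from first plate to harvest. Before digestion, immunoblot for both halves beside the control, including a YPD-grown sample, which should show intact protein if reversion is substantial. Submit only selected cultures in which the split strain lacks that band.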